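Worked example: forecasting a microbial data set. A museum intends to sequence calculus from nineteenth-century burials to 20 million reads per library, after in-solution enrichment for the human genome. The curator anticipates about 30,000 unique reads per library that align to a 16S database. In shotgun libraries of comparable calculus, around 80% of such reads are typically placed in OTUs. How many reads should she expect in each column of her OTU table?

The 80% figure describes shotgun libraries, whereas these will have been through human genome capture. That workflow roughly halves the assignment rate in ancient calculus, for reasons that remain unknown. If she does obtain 30,000 apparent 16S reads, she should expect about 12,000 to be assigned, well short of the 24,000 that simple multiplication suggests. The 16S proportion will give no warning, because it does not fall, and overall phylum proportions should remain similar at equal assigned depth.

It does not follow that she must double the sequencing. A rate can fall because usable reads disappear or because unassignable reads accumulate. To distinguish these, a few libraries are sequenced before and after capture, subsampled equally and processed alike. For each, she calculates:

Yield = unique assigned reads ÷ millions of reads sequenced, including duplicates.

An unchanged yield calls for no extra depth. A reduced yield makes deeper sequencing worth trying, scaled by the ratio of the two yields and checked for new unique assigned reads. She should set both her final order and her rarefaction depth from assigned counts.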